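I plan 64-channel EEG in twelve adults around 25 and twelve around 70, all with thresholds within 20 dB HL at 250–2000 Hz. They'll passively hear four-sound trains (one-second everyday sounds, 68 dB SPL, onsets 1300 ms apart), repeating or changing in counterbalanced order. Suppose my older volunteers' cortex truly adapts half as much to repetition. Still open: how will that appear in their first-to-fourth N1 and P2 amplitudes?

Your groups will differ in more than adaptation. Skull conduction, cortical anatomy and probably hearing above 2000 Hz all change with age, so the first responses may differ in size. A constant gain cancels in a fourth-to-first ratio, though not in a microvolt difference. Hearing loss isn't purely a gain change, but at 68 dB SPL, with good lower-frequency thresholds, most everyday sounds will remain clearly audible. It is unlikely to conceal a twofold effect.

The first sound also follows silence, whereas the fourth starts 300 ms after an offset, whose response can enter its baseline. That won't cancel in the ratio. However, offset responses are usually much smaller than onset responses, and your changing trains share the timing, so they largely control for this and for general refractoriness.

You should see a shallower first-to-fourth decline in N1 and P2 magnitude in the older group during repeating trains, with most of the drop occurring by the second sound. As a rough illustration, if young adults fall from 100% to 60%, older adults would fall to about 80%. Changing trains should decline less. If only the repetition-specific part is halved, the overall declines will be closer, and the halving will show in the repeating-minus-changing contrast, scaled to first-response amplitude.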